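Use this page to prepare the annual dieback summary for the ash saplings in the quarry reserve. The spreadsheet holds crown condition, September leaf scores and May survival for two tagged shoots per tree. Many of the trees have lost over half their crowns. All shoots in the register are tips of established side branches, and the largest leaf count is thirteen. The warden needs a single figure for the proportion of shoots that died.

1. Pool the shoots as usual. Separate treatment is needed when very vigorous shoots, usually collar sprouts exceeding 20 leaves, enter the sample, because their good survival can mask damage. This register contains only branch tips with thirteen leaves or fewer.
2. Omit shoots killed by girdling below the year's growth, because the infection may have started elsewhere.
3. Divide dead shoots by all remaining scored shoots to obtain the warden's figure.
4. Calculate its confidence interval by resampling whole trees, because shoots on one sapling are not independent.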